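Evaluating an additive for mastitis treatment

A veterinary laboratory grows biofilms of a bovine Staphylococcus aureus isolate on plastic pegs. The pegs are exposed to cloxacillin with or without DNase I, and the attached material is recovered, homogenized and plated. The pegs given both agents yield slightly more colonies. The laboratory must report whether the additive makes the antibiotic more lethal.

A plate count equals the number of viable cells divided by their mean number per colony-forming particle. By fragmenting clusters that resist homogenization, DNase can shrink this divisor and conceal deaths.

Two checks must therefore precede a negative verdict. First, compare enzyme-only pegs with vehicle pegs, including the rinses. An increase points toward dispersal. Second, compare aggregate sizes in the homogenates. Where they differ, wash and mildly sonicate samples from all treatments, confirm matching sizes and unharmed control cells, and recount. The original counts establish neither failure nor hidden benefit.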